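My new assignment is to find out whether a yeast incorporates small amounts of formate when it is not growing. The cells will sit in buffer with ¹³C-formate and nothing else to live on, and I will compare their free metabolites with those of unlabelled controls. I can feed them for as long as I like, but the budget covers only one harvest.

I will harvest at about 24 hours. Longer feeding sounds more sensitive, but by three days most free pools can be losing label. Formate is poor fuel, so the cells probably starve while unlabelled biomass carbon dilutes their metabolites.

At each feed, 5 to 12 hours apart, I will divide the fall in formate concentration since the last top-up by elapsed time and cell density. If that rate plunges, I harvest then. The timing is only loosely established, so I will check it against a later sample when funds allow.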